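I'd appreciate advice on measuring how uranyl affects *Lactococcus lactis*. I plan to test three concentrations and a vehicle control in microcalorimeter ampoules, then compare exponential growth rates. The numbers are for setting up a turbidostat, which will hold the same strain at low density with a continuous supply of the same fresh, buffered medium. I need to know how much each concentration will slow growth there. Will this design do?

Yes, the early growth rate is the number you need. It falls short when the culture of interest is a batch that runs on into later metabolism. Under those conditions, uranyl depresses the second heat peak of one *L. lactis* strain while scarcely touching its initial growth. Your turbidostat keeps cells dilute and exponential in fresh medium, so they will encounter neither that later phase nor acidified broth.

Inoculate all ampoules lightly from one exponential preculture, with three replicates per condition. Prepare a cell-free blank for each uranyl concentration and subtract its signal. Once the instrument has equilibrated, select the early interval in which the natural logarithm of heat flow rises linearly with time, at densities no higher than your intended set point. The slope is the specific growth rate.

Divide each treated rate by the vehicle rate and give the replicate scatter. If the difference is small, accept it as the answer for these conditions. End the runs once that interval is well defined, and use the rates to plan your medium supply.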